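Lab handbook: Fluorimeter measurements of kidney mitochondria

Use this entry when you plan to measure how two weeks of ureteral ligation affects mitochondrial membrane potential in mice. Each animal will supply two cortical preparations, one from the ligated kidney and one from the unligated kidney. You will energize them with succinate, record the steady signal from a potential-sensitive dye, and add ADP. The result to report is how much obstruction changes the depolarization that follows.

1. Schedule sham operations for the same harvest day, and sample the side matching the ligation. Mitochondria from the unligated kidney are also impaired, so expect about half the sham response to ADP.

2. Process sham, unligated and ligated cortex identically, so that handling adds no differences of its own.

3. Score steady potential and ADP-induced depolarization separately. The unligated side holds a normal steady potential, so a good baseline does not clear it. Its ADP-stimulated respiration on succinate is also roughly halved.

4. Compare all three groups for each readout. Ligated − unligated equals (ligated − sham) − (unligated − sham), so shared losses cancel, and two matching traces can both be abnormal.

5. Accept the unligated side as a substitute only where the confidence interval for its difference from sham excludes a meaningful change in that readout on that day. The impairment is established in male BALB/c mice at day 14, and your shams will check it in other animals.

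6. Report ligated minus sham as the effect of obstruction, because this retains the shared loss.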